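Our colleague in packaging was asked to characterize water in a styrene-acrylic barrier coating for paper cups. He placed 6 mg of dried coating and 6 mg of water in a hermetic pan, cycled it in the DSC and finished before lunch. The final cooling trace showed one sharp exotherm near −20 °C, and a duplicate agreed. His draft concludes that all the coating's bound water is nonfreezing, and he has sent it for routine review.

Combining film and water in the pan is a common preparation, but thermal cycling may not give the water time to penetrate. His single peak could therefore reflect incomplete hydration, which a duplicate would share. In acrylic films, total bound water can come out as little as half its soaked value.

He should repeat the work with weighed pieces kept in a beaker of deionized water for one week, following the mass of spare pieces each day. Each soaked specimen should then be weighed, sealed and taken through heating, cooling and heating from −60 to 60 °C at 5 °C/min. The subsequent cooling is where to look for freezing bound water, at about −40 to −50 °C. Dividing that peak's heat by a declared crystallization enthalpy gives its mass.

A week is not established for this styrene-acrylic, so the weight curve matters. If it is still climbing, he should quote the immersion time with his result. If the colder peak remains absent, he should soak longer before keeping his conclusion.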